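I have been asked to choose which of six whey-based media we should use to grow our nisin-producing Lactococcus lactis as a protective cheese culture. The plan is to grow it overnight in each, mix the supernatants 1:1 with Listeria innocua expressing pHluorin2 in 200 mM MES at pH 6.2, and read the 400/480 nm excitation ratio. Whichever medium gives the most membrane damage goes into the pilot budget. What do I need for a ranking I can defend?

My ranking will only be as good as those ratios, and overnight cultures could be full of lactate at pH 4–4.5. With this sensor, such supernatant from one nisin-producing strain is known to dim the fluorescence and wipe out both excitation peaks, despite the MES. The reader would still hand me a ratio, and I could end up buying a medium on a meaningless number.

So my main job comes before the plate. I will bring every supernatant to pH 6.2 with 1 M NaOH, which keeps the peaks intact, and only then add cells. Each fresh medium gets a control, and I will include permeabilized cells.

After 30 minutes I will collect 520 nm emission with excitation at 400, 440 and 480 nm. A ratio counts only if F440 < (F400 + F480)/2. That catches a missing trough, though nobody has established that it makes activity calls more accurate.

Dropping failures could cost me the best medium, so I will repeat them at pH 6.2. Then I will rank the media by how far their accepted ratios fall below their controls.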